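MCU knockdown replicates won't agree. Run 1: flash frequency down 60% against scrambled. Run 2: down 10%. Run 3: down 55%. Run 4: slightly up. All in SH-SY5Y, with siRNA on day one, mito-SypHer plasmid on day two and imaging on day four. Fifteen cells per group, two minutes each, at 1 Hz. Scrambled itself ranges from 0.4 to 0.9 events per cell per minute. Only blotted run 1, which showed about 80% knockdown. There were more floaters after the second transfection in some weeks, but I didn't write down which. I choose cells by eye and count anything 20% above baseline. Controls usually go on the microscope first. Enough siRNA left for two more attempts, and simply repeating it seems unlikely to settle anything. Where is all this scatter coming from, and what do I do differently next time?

My best bet is variable knockdown, compounded by transfection toxicity. Sampling adds to it: your controls yield only 12 to 27 events per run, so counting noise alone could turn a true 40% reduction into roughly this spread. Choosing cells by eye and imaging controls first add bias.

Before spending more siRNA, use plasmid and mock transfections to find a gentler dose. Try half the DNA and lipid, changing the medium after four to six hours. If floaters persist, make a stable mito-SypHer line. Meanwhile, reanalyse your movies blind, checking that 20% sits well above baseline noise in dim cells.

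For both remaining runs, match passage and seeding density, record floaters, and blot a sister well on imaging day. Set an acceptance threshold beforehand, say 70% knockdown. Have someone code the dishes, alternate groups, and image preset fields, including every healthy cell within a fixed brightness range. Aim for 40 cells per group across three dishes, five minutes each at low power, giving about 80 to 180 control events.

Also record TMRM (try 10 nM) alongside SypHer. A flash is a pH response to a brief depolarisation, and stressed cells may depolarise more often yet respond less reliably. Detect events in TMRM, then report their frequency and the fraction with a flash. Evidence for this is mixed, so check in your pilot that around 90% of drops bring a flash in healthy SH-SY5Y.

If the effect tracks the blot, delivery is the problem. If controls shift on either measure with floaters or imaging order, suspect cell health. If knockdown is good but the effect on both is small, MCU may contribute little at rest. Report every run as one replicate, and confirm with CRISPRi or a knockout if it stays ambiguous.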